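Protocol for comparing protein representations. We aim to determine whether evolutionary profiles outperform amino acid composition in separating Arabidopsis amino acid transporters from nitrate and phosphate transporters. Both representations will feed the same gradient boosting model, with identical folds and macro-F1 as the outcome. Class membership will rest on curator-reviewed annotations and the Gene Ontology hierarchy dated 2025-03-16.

Labels will be corrected once, before folds are drawn. The chosen hierarchy contains a mistaken is_a relation through which AtGLR3.3, a glutamate-activated channel for inorganic ions, inherits amino acid transporter activity. Curator review of annotations does not screen relations between terms, so simple inheritance would give both models a false positive label.

The central step is to enumerate GO:0015171 and its descendants and withdraw the complete branch rooted at GO:0004970. Every other term that supplies proteins must, by its definition, move an amino acid across a membrane, or its branch will be withdrawn too. Only direct annotations will be matched, as inherited ones may already be affected. Independent, valid evidence of transport will be sufficient to retain a protein.

A breakdown by family and domain will guide manual inspection, with no exclusions based on rarity alone.

We expect macro-F1 to move little. The established case concerns one plant protein, and persistence in later releases is unsettled, so any ontology update will prompt a fresh check. Both representations will be evaluated on the pruned labels.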